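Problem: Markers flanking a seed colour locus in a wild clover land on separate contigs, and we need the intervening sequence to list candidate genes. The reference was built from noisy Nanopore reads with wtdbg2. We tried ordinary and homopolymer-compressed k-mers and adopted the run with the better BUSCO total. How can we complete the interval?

Align the rejected run to your reference. The two seed types can break in different places and recover different genes, so the lower scorer may span your interval. Compare complete BUSCO identifiers too, since totals conceal such differences. If it adds joins or genes, use quickmerge with the more complete assembly as query, `-ml 10000`, and `-l` near the other's N50. Gains are not assured, so require better completeness and contiguity than both inputs at equal polishing, without inflated size or duplication. Then polish, and confirm that reads span the new join before listing candidates.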